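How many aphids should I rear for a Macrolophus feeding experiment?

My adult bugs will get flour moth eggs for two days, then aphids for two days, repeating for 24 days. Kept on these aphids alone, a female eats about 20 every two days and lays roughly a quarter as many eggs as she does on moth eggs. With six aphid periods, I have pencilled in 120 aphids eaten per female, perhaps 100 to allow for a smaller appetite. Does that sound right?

Expect nearer 36. Your figure of 20 comes from chronically undernourished females. One that has just spent two days on moth eggs can largely wait for the next batch, probably on reserves, even with only aphids in the dish. Your large fecundity gap makes this likely.

Estimate consumption per aphid period as r × B, where B is consumption on aphids alone and r starts near 0.3. That gives six aphids per period. As aphids are present half the time, total intake is about 15% of that on aphids alone.

Rear for the number offered, though. A surplus of 30 per period, equal across aphid treatments, requires 180 per alternating female.

The 0.3 rests on thin evidence from another predator, so pilot several cycles, starting half the females on each food. Count survivors at every change, record bug deaths and correct for losses in predator-free dishes. Include each food alone, no prey, and eggs alternating with no prey. If that last group performs as well as your alternating group, the aphids add little nutrition.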